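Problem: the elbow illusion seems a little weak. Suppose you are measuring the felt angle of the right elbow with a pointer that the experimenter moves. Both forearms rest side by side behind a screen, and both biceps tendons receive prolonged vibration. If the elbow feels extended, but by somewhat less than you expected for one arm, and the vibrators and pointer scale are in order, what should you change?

Look first at the arm that is not being judged. With the forearms hidden, motionless and parallel, vibrating the second biceps cuts the judged arm's illusion by roughly a fifth, or about 2–3°. Answering by pointer does not prevent this.

To fix it, turn the unjudged forearm outward until it lies at 90° to the judged one, without raising or lowering it. Most of its influence then disappears. Use that posture in every condition, and score the change between an unvibrated judgement and one made 30 seconds into vibration.

The effect is known for the left arm acting on the right in young men during prolonged biceps vibration. If your setup differs and you need to know whether this explains your shortfall, stay in your usual posture and compare trials with the second vibrator on and off. Vibrate the judged arm in both, randomise the order within participants, allow rests, and include enough people to tell 2° from zero.

Whenever you want one arm's illusion with both vibrators running, collect it with the other forearm turned out.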